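Reaction conditions act on every susceptible group, whether or not the experimenter has it in mind.

In protein labeling, maleimide dye is aimed at an engineered cysteine. When that cysteine is locked in a disulfide, an overnight incubation lets the dye react with amines. The protein glows and can still bind its partner, concealing the mistake.

In synthesis, bromotrimethylsilane can remove a phosphonate's ethyl groups and unmask an amine together. The ethyl bromide released can then attack that amine, turning some product into a stubborn impurity. In each case, the preparation itself makes a close relative of the desired molecule.

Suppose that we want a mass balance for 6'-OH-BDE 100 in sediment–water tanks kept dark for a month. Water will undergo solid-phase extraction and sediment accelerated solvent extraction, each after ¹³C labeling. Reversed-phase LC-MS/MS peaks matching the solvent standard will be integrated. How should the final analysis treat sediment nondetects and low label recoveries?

Match the parts before answering.

| Case | Treatment | Unplanned form |
|---|---|---|
| Protein | Long dye incubation | Dye on amines |
| Synthesis | Deprotection | N-ethyl impurity |
| Sediment | Accelerated extraction | Unidentified OH-pentaBDE |

The chemistry differs, but each expected form is depleted. Native and labeled 6'-OH-BDE 100 both convert, probably by rearrangement, and extraction increases the conversion. Some nondetects could therefore be false, and the resulting gap in the balance could be read as degradation.

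The first two problems call for prevention. This one is handled during integration, because the product appears in the parent's transitions, slightly earlier. Before censoring or rejecting any result, establish the offset with an extracted sediment spike, and find both peaks in each injection's labeled channel. Accept coeluting native peaks that show the confirmation transition, flagging product-only detections. Sum parent and product in each channel, then recalculate calibration, ratios and recoveries. Carry native spike recoveries for both phases into the balance, since sediment may still read nearly twofold low.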